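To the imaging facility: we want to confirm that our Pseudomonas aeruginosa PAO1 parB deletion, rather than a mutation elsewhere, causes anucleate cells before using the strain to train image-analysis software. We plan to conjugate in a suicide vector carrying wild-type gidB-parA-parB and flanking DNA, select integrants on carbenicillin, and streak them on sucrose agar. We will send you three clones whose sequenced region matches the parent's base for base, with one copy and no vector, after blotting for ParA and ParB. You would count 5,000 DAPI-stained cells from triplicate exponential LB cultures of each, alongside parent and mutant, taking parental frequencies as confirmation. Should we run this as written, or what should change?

The wild-type sequence enters our mutant on a vector that cannot replicate, so carbenicillin selects cells that have integrated it. At that stage we have a duplicated region, and altered ParA or ParB dosage could itself disturb segregation. We never score that intermediate, though. Sucrose then yields repaired cells, cells that kept the deletion, and escapees with inactive sacB. Our sequence, copy-number and vector checks discard the last two classes.

The retained clones have the parental locus in the mutant's background, so an unrelated mutation causing anucleate cells should still be there and prevent rescue. A mutation within the transferred flanks could be repaired along with the deletion, but that is a tiny target, and a segregation defect is just what losing ParB should produce. Repair would also reverse any effect of the deletion on neighbouring genes or ParA stability. That would matter for a claim about ParB protein alone, but we are asking whether the deletion is responsible.

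Could our selections instead enrich a suppressor? Neither selects directly for better segregation, and a suppressor would have to restore parental frequencies in all three clones, chosen by genotype before imaging. That is remote, and the blots will separately show whether both proteins are back.

From culture to slide, anucleate cells cannot multiply, and some may lyse or be lost in washes. Exponential growth continually replenishes them, and the mutant processed alongside shows whether we can detect them. At 5,000 cells, even a frequency of 2% gives about a hundred events, readily distinguished from a handful, while triplicates capture variation between cultures.

We should run this as written. If the three repaired clones return to parental frequencies while the mutant stays elevated, we can conclude with high confidence that the deletion causes the anucleate cells and use the strain for training.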